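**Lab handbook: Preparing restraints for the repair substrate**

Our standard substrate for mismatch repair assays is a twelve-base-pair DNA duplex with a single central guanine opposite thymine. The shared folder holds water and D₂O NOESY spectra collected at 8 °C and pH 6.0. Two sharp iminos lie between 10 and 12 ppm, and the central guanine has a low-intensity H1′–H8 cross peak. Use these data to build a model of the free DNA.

1. **Treat the site as an ordinary anti–anti wobble, because the partner is thymine.** Low NOE intensity misleads at G–G sites, where the bases can take turns being syn and broaden the diagnostic peak. This substrate has no opposing guanine, so it needs no modified analogue to trap an orientation.

2. **Assign both iminos in the water NOESY.** Expect a strong cross peak between them, because wobble pairing brings them close together. Their upfield positions are normal for iminos bonded to carbonyls.

3. **Convert short-mixing-time intensities into distances.** Use r = 2.45 Å × (I_ref/I)^(1/6), taking I_ref from cytosine H5–H6 because that separation is fixed. An H1′–H8 distance near 3.7 Å supports the anti restraint. Allow generous bounds, since spin diffusion can inflate weak peaks.

4. **Enter two hydrogen bonds.** Connect guanine N1–H to thymine O2 and thymine N3–H to guanine O6, since both iminos are donors in this pair.

5. **Calculate one ensemble and inspect its violations.** A single pairing geometry should satisfy the data, so check persistent violations first for overlap or misassignment.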